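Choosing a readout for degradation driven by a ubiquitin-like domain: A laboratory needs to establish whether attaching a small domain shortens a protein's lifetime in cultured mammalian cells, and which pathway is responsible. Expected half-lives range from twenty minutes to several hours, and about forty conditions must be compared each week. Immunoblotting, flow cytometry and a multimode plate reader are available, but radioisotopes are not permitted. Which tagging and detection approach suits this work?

Use a ratiometric fluorescent reporter read by flow cytometry. Express domain-spacer-EGFP-P2A-mCherry in stable pools, so that GFP/mCherry reports stability independently of expression. Try an eight-residue spacer, since NEDD8 joined directly to GFP's N-terminus can suppress fluorescence, although ubiquitin does not. Remove any terminal diglycine to prevent cleavage, and include a domain-free control. Forty conditions in duplicate fit one 96-well plate.

To identify the pathway, treat for four hours with 100 nM bortezomib (proteasome), 100 nM bafilomycin A1 (lysosome), 1 µM TAK-243 (ubiquitination) or 1 µM MLN4924 (cullin ligases). Blot matched samples before excluding a pathway, especially the lysosome, as protein can accumulate without fluorescing.

Measure key half-lives with 50 µg/ml cycloheximide, sampling at 0, 15, 30, 60, 120, 240 and 360 minutes. Immunoblotting these samples also confirms that the fusion is intact.

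Choose a HiBiT tag with lytic plate-reader detection instead if every condition needs a half-life, or if the shortest-lived fusions are too dim because they disappear before GFP matures.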